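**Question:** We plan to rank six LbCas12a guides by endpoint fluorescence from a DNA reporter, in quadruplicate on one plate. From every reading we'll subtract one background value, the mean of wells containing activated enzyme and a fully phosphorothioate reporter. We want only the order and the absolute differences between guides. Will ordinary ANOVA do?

**Best answer:** Your zero rests on something called resistant, and suppressed activities often persist, especially with plentiful enzyme. Similarly, a high-copy plasmid built for T7 polymerase can make protein in bacteria lacking that polymerase.

Activated LbCas12a can cut fully phosphorothioate or 2′-O-methyl reporters, whereas locked nucleic acid protects completely if used at every position. Labs report mixed results, so anyone needing a true zero should check their reporter with and without target.

To mislead you, however, that inflated background would have to reach your answer. You subtract the same number from every guide, so it cancels from every difference and leaves the order and scatter untouched. Keep your control and run the ANOVA with your usual pairwise comparisons.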